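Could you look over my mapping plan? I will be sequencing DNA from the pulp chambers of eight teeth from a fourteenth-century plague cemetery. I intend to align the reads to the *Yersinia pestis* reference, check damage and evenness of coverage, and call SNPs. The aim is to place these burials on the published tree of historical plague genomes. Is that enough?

Your target is *Y. pestis*, a well-described pathogen that is distinct from mouth commensals and burial contaminants. A lone reference misleads when close relatives in the sample also map to it. That happens with *Tannerella forsythia* in calculus, where the widespread *Candidatus* Tannerella abscondita can contribute convincingly damaged reads, so species must first be sorted by assembly, genome clustering and competitive mapping. Your pulp samples don't call for that work. Map to the single reference, apply your usual quality and damage filters, and place the genomes on the tree.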